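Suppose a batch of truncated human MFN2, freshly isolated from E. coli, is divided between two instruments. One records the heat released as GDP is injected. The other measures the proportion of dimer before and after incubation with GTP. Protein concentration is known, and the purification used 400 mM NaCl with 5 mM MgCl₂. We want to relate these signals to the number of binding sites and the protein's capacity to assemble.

Let f be the fraction of sites already occupied, and a the fraction of the remainder able to bind. Binding heat comes from vacant sites, so apparent stoichiometry is approximately n = a(1 − f). Likewise, if a fraction d of the protein starts as dimer, GTP can recruit at most 1 − d.

Both measurements therefore require f and d near zero. Yet MFN2 picks up nucleotide inside the bacterium, releases GDP slowly and remains dimeric after hydrolysis. The stated buffers preserve that condition, shrinking both signals.

If released nucleotide is washed away, occupancy falls roughly as exp(−kt), so we should increase the release rate k during purification time t. Magnesium generally stabilizes binding, so omit it. Salt plausibly weakens the dimer's salt bridges, so use 1 M NaCl for lysis and Ni-NTA, then 800 mM for overnight dialysis. Apply both changes, as neither has been assessed alone. Supply 5 mM MgCl₂ and 150 mM KCl only at gel filtration.

Finally, n cannot distinguish a from f. Measure f by HPLC of denatured protein, and d by light scattering.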